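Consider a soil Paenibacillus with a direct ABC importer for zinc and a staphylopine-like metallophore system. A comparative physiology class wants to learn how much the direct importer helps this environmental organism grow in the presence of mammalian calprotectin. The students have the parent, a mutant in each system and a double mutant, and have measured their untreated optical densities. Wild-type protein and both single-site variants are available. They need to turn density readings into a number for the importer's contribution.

Start with what a reading contains. After blank subtraction, density equals the strain's untreated yield multiplied by the fraction retained under protein. Dividing removes the untreated yield:

R = (density with protein)/(density without).

Let D be zinc supply through the direct importer and M be supply through the metallophore. In a given environment, R(parent) is roughly f(D + M) and R(mutant) is f(M), where f rises with supply and levels off once demand is met. The share of retained growth that needs the importer is therefore

Defect = 1 − R(mutant)/R(parent) ≈ 1 − f(M)/f(D + M).

The defect thus depends on how well the other route works. Wild-type calprotectin binds manganese and ferrous iron as well as zinc. If M meets demand under those conditions, the defect is zero. The zinc-only variant leaves the other metals free, and they appear to lower M. If M drops below demand, a defect emerges even though the protein binds half as much zinc. No rescaling of dose can be trusted to undo this, because the metal environment has changed.

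The procedure follows from that dependence.

1. Measure the contribution with wild-type protein, so that M takes the value relevant to the question.

2. Hold calcium and background metals constant, and avoid excess manganese, which could also lower M.

3. Since f levels off, span no inhibition to strong inhibition of the parent, and report each protein and dose separately.

4. Compare the two variants at equal concentration. Their nominal zinc capacities then match, so a defect unique to the zinc-only form implicates the freed metals.

5. Since a zero defect need not mean D is zero, test the metallophore and double mutants. A double mutant worse than either single reveals overlap.

6. Titrate manganese and iron individually at fixed zinc and protein, looking for a widening defect.

The fall in M is inferred from sparse staphylococcal evidence, and added metals may harm zinc-starved cells by other means. Steps 4 and 6 help check whether the reasoning fits this isolate.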